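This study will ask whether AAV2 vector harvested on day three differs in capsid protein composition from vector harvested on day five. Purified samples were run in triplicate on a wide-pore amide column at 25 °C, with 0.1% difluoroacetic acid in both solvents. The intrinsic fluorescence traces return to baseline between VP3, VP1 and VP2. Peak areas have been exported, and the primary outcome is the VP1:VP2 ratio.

**Planned analysis.** We will use the exported areas in the usual way. Misassignment is a concern when AAV2 VP1 overlaps VP2, as on amide columns near 60 °C, where the apparent ratio can fall by about half despite good precision. These runs were made at 25 °C and the peaks are resolved, so no repeat is needed. We will divide each area by its protein's tryptophan count, scale the three quotients to total 60, and average the injections for each sample. We will then compare VP1:VP2 between harvest days.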